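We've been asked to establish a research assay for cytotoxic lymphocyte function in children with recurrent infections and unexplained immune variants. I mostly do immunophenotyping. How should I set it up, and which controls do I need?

I'd start with a flow-based NK cell CD107a assay plus intracellular perforin staining. Both suit your skills, and you need both because perforin-deficient cells degranulate normally.

1. Collect 3 to 5 mL of heparinised blood, within paediatric limits, keep it at room temperature, and isolate PBMCs within 24 hours.
2. Mix 200,000 PBMCs 1:1 with K562 cells and anti-CD107a for two to three hours at 37°C. Gate on live CD3-negative, CD56-positive cells.
3. Repeat after 48 hours in IL-2 (around 100 to 600 IU/mL) to see whether a defect recovers.
4. Stain unstimulated cells for perforin and granzyme B, adding SAP and XIAP where indicated.
5. Follow up with a four-hour killing assay using labelled K562 at several ratios, accounting for NK frequency. For T cell function, or when NK cells are scarce, test T cell blasts against anti-CD3-coated P815.

Every run needs unstimulated cells, PMA/ionomycin, and a healthy donor sample handled and transported identically. Include fluorescence-minus-one controls for gating, and targets alone for killing assays. A frozen reference donor tracks drift, while known patient cells confirm that you can detect a defect.

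If T cell degranulation stays low despite adding PMA/ionomycin, measure conjugate formation before blaming the granule machinery, since the drugs may not replace integrin-mediated target contact. This applies mainly to mouse T cells and may not hold in yours, so check healthy donor blasts with drugs alone and drugs plus targets.

Establish ranges from at least 20 healthy donors, ideally including children. Record infections and immunosuppressants, and repeat abnormalities on a fresh sample. Arrange consent and accredited confirmation beforehand, and send suspected HLH straight for urgent clinical assessment.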